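Under the microscope, fluorescence passes from one mating Cryptococcus deneoformans cell into its partner even when a mutation hinders their nuclei from merging. The cells have fused. Yet few colonies bearing both parents' markers appear, probably because the products arrest or die. A score that depends on a later event can conceal success at an earlier one.

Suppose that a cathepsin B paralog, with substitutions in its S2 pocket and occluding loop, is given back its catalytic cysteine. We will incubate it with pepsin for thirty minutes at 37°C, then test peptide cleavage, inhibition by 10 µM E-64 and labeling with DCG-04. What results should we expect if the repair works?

These measurements also depend on events beyond the one of interest, and each offers a way to lose a true positive. Regaining catalysis is the counterpart of fusion, while lasting through the incubation and binding the ligands are counterparts of forming a colony. A successful repair might thus look negative on all three.

The analogy cannot say whether it will. However, one restored paralog is known to be active while degrading itself rapidly, failing to label and, for unexplained reasons, resisting E-64.

Move activation to room temperature and sample several times within five minutes. Add 10 µM pepstatin A, remove the pepsin beads, and assay without delay. The result to expect from rescue is reproducible cleavage that grows with processing and concentration, while the identically treated inactive parent and a pepsin-only control show none. Strong inhibition may or may not accompany it.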